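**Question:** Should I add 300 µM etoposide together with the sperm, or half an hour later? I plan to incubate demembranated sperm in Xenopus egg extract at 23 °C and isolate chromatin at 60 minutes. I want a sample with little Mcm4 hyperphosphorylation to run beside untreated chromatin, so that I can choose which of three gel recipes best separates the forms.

**Best answer:** A drug that is present while a system assembles can disturb the assembly as well as the pathway of interest. That misleads you if you credit the whole response to one pathway.

Here, early etoposide can trap topoisomerase II on decondensing chromatin, stunt the nuclei and lower bound Cdc7 independently of the checkpoint. Losing the Mcm4 shift probably takes both that shortage and checkpoint-driven dephosphorylation, which is why checkpoint experiments should wait about 30 minutes.

You are only comparing gels, though, and their ranking doesn't depend on why the phosphates are missing. Waiting would leave Cdc7 in excess and probably give you two similar samples. Labs report mixed results, so see on your first blot whether the shift has fallen, but go ahead and add the etoposide with the sperm.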